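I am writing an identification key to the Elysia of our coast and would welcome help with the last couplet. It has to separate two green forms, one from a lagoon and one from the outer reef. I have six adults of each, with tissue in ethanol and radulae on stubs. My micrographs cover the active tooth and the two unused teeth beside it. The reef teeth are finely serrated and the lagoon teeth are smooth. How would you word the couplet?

First establish that the lagoon animals really lack denticles. Three neighbouring teeth are a small part of a radula, and an Elysia with a smooth active tooth can have denticles well down the descending limb. Your couplet could send one slug both ways. Here is my plan.

1. Check that all twelve radulae lie sideways with both limbs exposed. On an overview image, number the teeth in both directions from the active one.
2. Take scanning electron close-ups along every fully formed edge you can reach, including the whole descending limb. This step matters most, so continue however uniform the first teeth seem.
3. Mark each position denticulate, smooth or unscorable, noting damage. Confirm smooth edges by tilting. Dirty, concealed or broken edges are unscorable.
4. Tabulate denticulate teeth over scorable teeth for each limb of each slug.

If the contrast holds throughout, use it and state your coverage and resolution. If any individual has both states, illustrate them with their positions, and look to tip shape, pericardium, dorsal sinuses and reproductive anatomy for your couplet. Use your tissue to check the two groups against DNA.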